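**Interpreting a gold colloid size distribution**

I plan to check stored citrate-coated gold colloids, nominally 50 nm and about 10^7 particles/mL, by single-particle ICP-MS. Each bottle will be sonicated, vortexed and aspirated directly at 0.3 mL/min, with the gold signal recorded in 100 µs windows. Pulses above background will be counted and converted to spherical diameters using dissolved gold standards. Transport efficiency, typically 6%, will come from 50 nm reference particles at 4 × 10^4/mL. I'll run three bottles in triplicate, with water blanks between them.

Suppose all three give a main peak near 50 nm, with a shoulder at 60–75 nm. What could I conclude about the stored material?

Diameter scales with the cube root of gold mass, so two 50 nm particles measured together read as 63 nm and three read as 72 nm. Your shoulder fits small aggregates, but it equally fits separate particles whose signals overlap, so the arrival rate matters.

At 10^7 particles/mL, 0.3 mL/min and 6% transport efficiency, about 3,000 particles reach the plasma each second, or 0.3 per 100 µs window. Roughly 14% of occupied windows would then contain multiple arrivals. Because each ion cloud lasts several hundred microseconds, the real overlap will be greater still. That is ample to create the shoulder and depress the particle count. The reference suspension delivers only about 12 particles per second and would not reveal the problem, while all three bottles would reproduce it.

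Dilute the samples about 250-fold to match the reference, and run a further twofold or fourfold dilution, measuring promptly. Overlap will fall to around 1% or less, whereas stable aggregates or larger particles should remain a constant fraction of events. A UV-visible spectrum in a long-path cell could help check for loose aggregates that separate on dilution.

For now, you can conclude that the bottles contain many particles near 50 nm. The shoulder is expected even from unchanged colloid at this concentration, so it is not evidence of aggregation or growth in storage.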